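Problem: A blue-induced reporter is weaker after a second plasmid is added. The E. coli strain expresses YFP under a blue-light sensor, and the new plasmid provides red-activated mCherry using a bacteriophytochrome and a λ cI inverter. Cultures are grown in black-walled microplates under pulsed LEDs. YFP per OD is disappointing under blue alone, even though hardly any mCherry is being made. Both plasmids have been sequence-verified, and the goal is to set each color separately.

Likely cause: An inverter makes the most repressor when its output is off. High cI can reduce expression from a circuit with no designed cI control, so low mCherry does not mean the new plasmid is idle. Reporter burden would predict the weakest YFP when mCherry is brightest.

1. Tabulate every intermediate regulator for darkness, blue, red and both colors. Here cI should be high in the first two conditions and low in the last two. Provisionally expect lower YFP under blue alone than under both.

2. Check whether the blue circuit also uses cI. Two such inverters share one repressor pool, so either output needs both lights for strong expression. In that case, replace one for independent control.

3. Read both reporters across a grid of both intensities, including zero. Average intensity equals peak intensity times the fraction of time on. Sample around and below 1–2 µW/cm² of red, which can already give a half-maximal response. Watch for strong blue light activating the bacteriophytochrome.

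4. Define P as background-corrected YFP per OD. At fixed inducing blue, calculate R = P(mCherry on) / P(mCherry off). Above one suggests repressor-associated suppression, and below one suggests output burden. Near one may mean independence or cancellation.

5. Repeat with the same red sensor lacking the inverter. This is the key comparison, because loss of the red dependence implicates the inverter. The control responds to light in reverse and may have about sevenfold lower maximal output, so it does not match burden.

6. To probe further, retain the inverter and delete mCherry. Suppression should persist while reporter burden vanishes. A DNA-binding-defective cI would test whether binding is required. Both checks are proposals that remain unproven.

Remedy: Prefer an inverter-free red circuit, and confirm independence on the grid. The evidence rests on one strain, and some cI inverters leave their neighbors undisturbed. Measure your own effect size, especially with costly outputs, where burden may dominate.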